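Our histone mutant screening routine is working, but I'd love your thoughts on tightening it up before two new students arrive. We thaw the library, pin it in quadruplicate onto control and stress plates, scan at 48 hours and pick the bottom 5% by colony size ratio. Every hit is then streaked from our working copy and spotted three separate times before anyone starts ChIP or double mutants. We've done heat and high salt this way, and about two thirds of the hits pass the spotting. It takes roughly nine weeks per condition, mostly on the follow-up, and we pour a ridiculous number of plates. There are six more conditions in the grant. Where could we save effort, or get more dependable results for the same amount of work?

I'd swap two of the three spottings for a test of an independently rebuilt strain. Repeats from one working copy also reproduce any background mutation, ploidy change or well mix-up, so your two thirds shows repeatability without establishing cause. Even strong phenotypes can vanish or worsen on rebuilding.

First re-pin all hits together at two or three stress doses, with randomised positions, scattered wild types and a filler border. Spot the survivors once, then sequence and remake only those destined for ChIP or doubles. Integrate into a fresh haploid, testing two or three transformants each beside an identically built wild type. Check ploidy by flow cytometry before crossing, since diploidised strains still mate but give mostly dead spores. Your best heat and salt hits would make good training material.

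Run the remaining conditions in two batches of three, sharing a thaw and control plates, after a quick dose pilot. Choose hits by plate-normalised effect size and replicate agreement, calibrated on your existing screens, because a bottom 5% exists even when nothing responds.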